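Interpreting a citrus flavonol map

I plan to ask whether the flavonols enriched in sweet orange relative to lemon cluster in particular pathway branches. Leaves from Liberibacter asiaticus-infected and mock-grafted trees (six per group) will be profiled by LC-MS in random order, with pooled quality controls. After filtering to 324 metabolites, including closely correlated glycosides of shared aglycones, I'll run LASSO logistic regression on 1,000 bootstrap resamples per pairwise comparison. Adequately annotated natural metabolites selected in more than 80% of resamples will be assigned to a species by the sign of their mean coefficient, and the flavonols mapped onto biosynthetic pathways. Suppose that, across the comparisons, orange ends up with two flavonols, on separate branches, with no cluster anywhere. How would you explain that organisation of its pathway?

I wouldn't read it as the organisation of orange's pathway, because your selection method could produce that scattered pattern even if a whole branch were enriched.

LASSO keeps a small set of useful predictors. Once it has chosen one glycoside, closely correlated relatives add little and tend to be dropped. With twelve trees per comparison, each fit can retain only a handful of metabolites, and the chosen relative changes between resamples. Five equally enriched glycosides might each appear in roughly 20% of fits, so all would fail your 80% cutoff, while a flavonol with no close substitute could pass.

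Could a cluster simply be sitting just below the cutoff? Relaxing it might recover a few compounds, but shared selection can leave relatives far below it, so that won't repair the map.

Instead, estimate the orange-to-lemon fold change for every annotated flavonol within each infection status, control the false discovery rate, and map them all. Then compare branches, grouping glycosides by aglycone. Your two flavonols remain useful candidate species markers.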